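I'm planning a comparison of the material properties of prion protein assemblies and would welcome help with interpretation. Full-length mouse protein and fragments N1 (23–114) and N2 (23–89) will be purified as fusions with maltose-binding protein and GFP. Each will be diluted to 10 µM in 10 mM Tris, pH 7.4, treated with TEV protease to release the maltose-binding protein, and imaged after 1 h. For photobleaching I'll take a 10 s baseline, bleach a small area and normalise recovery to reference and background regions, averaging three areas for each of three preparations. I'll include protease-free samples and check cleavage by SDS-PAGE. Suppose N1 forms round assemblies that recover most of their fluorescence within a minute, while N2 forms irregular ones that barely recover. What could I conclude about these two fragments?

Recovery tells me that unbleached GFP-labelled molecules are replacing bleached ones, so I first ask whether a static N1 assembly could fake it. Free GFP or soluble fusion could diffuse through a porous solid, but that would restore only about the surrounding solution's brightness, and much faster. It couldn't restore most of the signal in a brightly enriched assembly, and the gel would reveal substantial clipping. Reversible GFP darkening is usually a minor contribution and should affect both fragments alike.

Could a liquid N2 look immobile? It might if I bleached an entire small assembly that exchanged slowly with solution, so I'd keep the spot within a larger one. But a liquid should also round up, and the irregular shape independently points to arrested material.

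Then there is the GFP, which remains attached and is roughly three to four times the mass of either fragment. It could shift solubility and electrostatic interactions at this low ionic strength. However, both constructs carry it, and both samples contain protease and released maltose-binding protein, so with comparable cleavage the contrast still traces to the prion sequence.

I'd conclude that, as GFP fusions in this buffer at one hour, N1 forms dynamic, liquid-like condensates, while N2 forms largely immobile, gel-like or aggregated assemblies. Residues 90–114, which include a lysine-rich cluster, are therefore needed for the liquid-like state in this comparison, though not for assembly itself. I wouldn't infer that N2 is amyloid, or that untagged fragments behave identically in cells.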